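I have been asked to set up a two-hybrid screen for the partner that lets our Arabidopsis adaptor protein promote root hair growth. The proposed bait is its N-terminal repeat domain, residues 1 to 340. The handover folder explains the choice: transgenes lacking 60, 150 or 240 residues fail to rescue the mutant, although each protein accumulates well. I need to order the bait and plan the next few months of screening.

The deepest cut still leaves 100 residues of the domain attached. That broken piece could disable an otherwise competent protein, and the other two constructs could share the fault, however good their blots look. Rescue might return once the whole domain is gone. I cannot put odds on that, so I will test proteins starting near 341, 350 and 360, measuring root hairs in independent lines against mutant and full-length controls. If any rescues, even partly, the remainder can do the job and belongs among my baits. The screen waits until then.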